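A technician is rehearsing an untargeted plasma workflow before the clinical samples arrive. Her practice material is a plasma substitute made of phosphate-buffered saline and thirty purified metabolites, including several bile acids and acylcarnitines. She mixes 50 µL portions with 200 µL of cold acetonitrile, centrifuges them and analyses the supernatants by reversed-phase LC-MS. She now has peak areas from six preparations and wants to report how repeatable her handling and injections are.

Rejecting these peak areas because the samples were not acidified would waste a sound experiment. Real serum or plasma can give weaker, more variable signals unless it is brought to 1% (v/v) formic acid before acetonitrile is added, probably because metabolites bound to proteins are lost with the pellet. This mixture, however, contains only salts and standards, so there is no carrier protein to release anything from. Keep the preparation as it is. For each compound, divide the standard deviation by the mean area, multiply by 100, and report that as repeatability in this substitute.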